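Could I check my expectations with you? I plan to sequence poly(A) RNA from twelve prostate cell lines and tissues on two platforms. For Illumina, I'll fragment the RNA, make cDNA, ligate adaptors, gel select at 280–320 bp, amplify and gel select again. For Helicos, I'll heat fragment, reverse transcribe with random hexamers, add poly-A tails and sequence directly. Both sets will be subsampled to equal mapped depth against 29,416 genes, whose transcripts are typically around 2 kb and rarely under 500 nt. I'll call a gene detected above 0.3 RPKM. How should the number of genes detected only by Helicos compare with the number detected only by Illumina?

Detection here means that a few reads aligned to a gene. For a 2 kb transcript, 0.3 RPKM is only three reads at an illustrative five million mapped reads. Even identical platforms would therefore each detect some genes exclusively, in roughly equal numbers. An imbalance needs a systematic cause.

The gel selection could supply one by discarding short transcripts, but it acts after fragmentation, and the band includes adaptors, leaving inserts of roughly 200 bases. A 500 nt transcript can still supply these, albeit somewhat less efficiently. Substantial loss would need many transcripts near or below the insert size, and yours rarely are.

Amplification should matter more. Ligation and PCR favour some fragments, leaving poorly recovered ones with fewer reads at equal depth. Even a twofold disadvantage can push a rare transcript below your threshold. Helicos avoids these steps, so it should retain more such genes.

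Helicos can also give signal where no transcript exists. Its short, error-prone reads can be misassigned from abundant genes to silent paralogues or pseudogenes. Since a few reads suffice, this could account for an appreciable part of any excess, although it pushes the comparison in the same direction.

I would expect more Helicos-only than Illumina-only genes, mostly near the threshold, with the great majority of detected genes shared and short-transcript loss contributing little. The exact ratio needs the data. Before attributing the excess to sensitivity, check that it survives stringent unique mapping and exceeds the disagreement between two independent subsamples from one platform.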